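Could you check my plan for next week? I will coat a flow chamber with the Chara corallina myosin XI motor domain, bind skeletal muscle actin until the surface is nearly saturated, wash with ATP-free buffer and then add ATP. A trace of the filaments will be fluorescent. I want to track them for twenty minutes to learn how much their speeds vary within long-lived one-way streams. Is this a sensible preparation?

Yes, load the actin heavily. With this motor, generous loading is a problem when you want rotating rings, because it makes them later and rarer, and in that case you would start near 15 filaments/µm². Your subject is one-way streams, which are what dominate on a washed, nearly saturated surface.

Bind the actin without ATP, wash, and start recording when you add ATP, keeping illumination low to avoid bleaching. An occasional ring may appear late, which is normal. Keep your planned loading and measure speeds within the streams.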